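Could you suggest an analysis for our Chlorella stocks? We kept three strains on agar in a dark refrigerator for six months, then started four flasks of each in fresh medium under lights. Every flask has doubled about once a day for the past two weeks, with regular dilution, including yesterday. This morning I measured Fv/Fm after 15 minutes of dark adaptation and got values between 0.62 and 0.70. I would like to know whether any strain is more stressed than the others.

You can compare the Fv/Fm values directly. The ratio can mislead when algae come straight from long storage, because inactive cells may retain variable fluorescence without measurable electron transport. Such material needs a rapid light curve before anyone calls it active. Your flasks, however, are doubling daily under lights. You measured growing cultures, many generations removed from the refrigerator, so Fv/Fm can serve as an ordinary stress indicator.

1. Confirm that all readings used the same instrument settings, similar cell densities and a medium blank.
2. Calculate Fv/Fm = (Fm − Fo)/Fm, where Fo and Fm are the minimum and maximum dark-adapted fluorescence. Average any repeat readings to give one value per flask.
3. Plot the four values for each strain, and run a one-way analysis of variance if their spreads are similar.
4. Report the differences between strains with Tukey confidence intervals.

A lower ratio is consistent with greater photosystem II stress. Healthy strains can differ slightly, though, so consult each strain's usual value before interpreting a small gap.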